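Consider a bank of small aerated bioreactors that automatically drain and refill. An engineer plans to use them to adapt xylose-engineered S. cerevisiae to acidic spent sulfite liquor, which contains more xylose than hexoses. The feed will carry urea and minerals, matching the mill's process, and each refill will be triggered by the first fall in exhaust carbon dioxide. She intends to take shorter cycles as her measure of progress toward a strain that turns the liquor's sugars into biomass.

Question 1. Would shorter cycles show that she is getting the strain she wants?

No. Carbon dioxide output can fall while plenty of sugar remains. Yeast evolved in this liquor with urea and minerals gains tolerance but reaches low densities, and even a quick starter can use the hexoses and acetate while leaving almost all the xylose. Supplying yeast extract to that isolate afterwards does not correct it. Her cycles could therefore shorten steadily while most of the sugar goes down the drain.

Question 2. How should she run the reactors?

The decisive change is to pair a richer feed with a density requirement. She should add 10 g/L yeast extract and allow a refill only once OD600 is about 20 or more. Evolution under those conditions yields some lines that consume xylose even after returning to urea and minerals. As only some do, each reactor should hold an independent line, with several running at once.

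She can start with 10–20% liquor and move toward 90%, increasing the strength whenever lag and yield stop getting better. On that schedule the feed receives an extra 20 g/L xylose below 30% liquor, and 10 g/L from there to 50%.

Question 3. How should she choose the strain for the mill?

She should take isolates from every reactor and grow them in 80% liquor with urea and minerals. This exposes lines that flourish with extract but grow poorly without it. Final density must count alongside lag, because useful isolates start more slowly in the cheap medium and the earliest starter may leave the xylose alone.

She must then measure xylose consumption directly in the liquor. A clean xylose medium would mislead her, since isolates that fail in liquor still grow in it. The mill should get the finalist that removes the most xylose from its own liquor, with urea and minerals, at its operating pH.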